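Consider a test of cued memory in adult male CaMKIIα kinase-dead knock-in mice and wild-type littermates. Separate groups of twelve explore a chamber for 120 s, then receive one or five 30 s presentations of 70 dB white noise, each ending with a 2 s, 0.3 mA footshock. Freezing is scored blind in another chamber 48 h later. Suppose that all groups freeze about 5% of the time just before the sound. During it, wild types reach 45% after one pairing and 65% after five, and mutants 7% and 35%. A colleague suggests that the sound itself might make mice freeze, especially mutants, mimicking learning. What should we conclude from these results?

The mutants have impaired cued fear memory, but can acquire it with repeated training. One pairing leaves almost no detectable memory at 48 hours, whereas five produce a substantial response that remains below that of wild types.

If the noise itself made mutants freeze, it should do so in the one-pairing group, which hears the same test sound. Those mice move only from 5% to 7%, leaving about two percentage points for any such effect. That cannot account for the 30-point rise after five pairings, which must depend on training. A 70 dB noise is also moderate, and any extra unlearned freezing in mutants would narrow the genotype gap, so it could not create their deficit.

The equally low freezing before the sound shows that neither general immobility nor fear of the new chamber explains the scores. Above baseline, wild types gain 40 points after one pairing and 60 after five, against 2 and 30 in mutants. Extra training thus partly compensates for the loss of kinase activity.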